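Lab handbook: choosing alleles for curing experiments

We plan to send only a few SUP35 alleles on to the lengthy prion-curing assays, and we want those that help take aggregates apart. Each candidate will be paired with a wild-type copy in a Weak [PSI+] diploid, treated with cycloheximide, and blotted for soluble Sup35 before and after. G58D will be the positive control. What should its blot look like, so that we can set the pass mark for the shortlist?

Expect G58D to hold roughly level. Wild-type Weak cells lose soluble Sup35 during the chase, and G58D at 1:1 removes that loss in 74-D694 diploids using tetO2. A pass mark that demands an increase could reject your positive control.

1. Include a wild-type-only Weak strain in every run. It sets the pass mark, and other promoters or backgrounds may behave differently.
2. Sample before and after 1.7 hours of cycloheximide. Measure gel entry after 2% SDS at 53°C for soluble protein, and after 100°C for total. If total drops, investigate degradation or sample loss.
3. Calculate R = soluble after / soluble before. Judge each candidate against the wild-type R, since an R of 1 can already be a real effect.
4. Chase each candidate with guanidine hydrochloride added too, starting at 3 mM. This inhibits Hsp104 and tests whether the pool depends on it.
5. Shortlist alleles whose R exceeds wild type's and drops with guanidine. That is indirect evidence of enhanced disassembly, so take them forward and count prion-free colonies to establish curing.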